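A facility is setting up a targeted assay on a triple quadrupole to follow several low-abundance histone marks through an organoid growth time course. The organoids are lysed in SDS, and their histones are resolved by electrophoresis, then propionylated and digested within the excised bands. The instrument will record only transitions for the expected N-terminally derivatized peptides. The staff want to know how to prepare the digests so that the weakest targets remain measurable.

Suppose a peptide is present in amount N, and a fraction f reacts with the label, phenyl isocyanate. With response factor k, its recorded area is kfN. The remaining (1 − f)N has another mass and goes unmonitored. Incomplete labeling therefore looks like low abundance.

For gel-extracted peptides, the solution recipe of 1% stock for 60 minutes leaves f appreciably below one. Conversion depends on both concentration and time. If gel carryover consumes reagent, an untested possibility, waiting cannot replace it. Raise both rather than trusting time alone.

Neat reagent is about 9.2 M, so:

Final mM ≈ 92 × stock percentage × added volume ÷ total volume.

Adding 3 µl of fresh 5% (v/v) stock in acetonitrile to 10 µl of peptides gives about 105 mM. Do this in a fume hood, using peptides extracted without formic acid and buffered at pH 8.5, and incubate for 90 minutes at 37 °C.

These values are empirical starting points. On spare bands, monitor unlabeled transitions too and calculate labeled area over total area. Since k differs between forms, this ranks conditions without measuring f exactly.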